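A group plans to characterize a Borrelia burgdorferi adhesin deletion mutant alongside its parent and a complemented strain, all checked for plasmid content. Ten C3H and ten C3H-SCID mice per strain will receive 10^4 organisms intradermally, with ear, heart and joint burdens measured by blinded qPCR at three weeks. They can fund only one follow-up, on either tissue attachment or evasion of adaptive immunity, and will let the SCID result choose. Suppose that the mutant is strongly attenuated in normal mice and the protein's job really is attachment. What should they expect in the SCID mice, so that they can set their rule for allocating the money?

SCID mice lack functional B and T cells but retain complement and phagocytes. If attachment is needed simply to establish infection or reach distant tissues, removing adaptive immunity should not help, and the mutant should remain attenuated relative to its parent. Plasmid checks and complementation guard against an unrelated genetic defect, while blinded qPCR limits measurement bias.

However, attachment can also determine whether spirochetes survive an immune response. Binding to host matrix may retain them in sheltered sites, or let them establish themselves before antibodies develop. A poorly attaching mutant could be cleared in normal mice yet multiply and spread in SCID mice, where slow or inefficient colonization carries much less penalty. Three weeks allows time both for antibodies to act and for an unopposed mutant to catch up. Substantial or even complete rescue is therefore compatible with a protein whose only molecular job is attachment. It is also exactly what a protein that directly counters adaptive immunity would give.

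Continued attenuation would be more informative, since it would show a defect that does not require adaptive immunity. It could reflect sensitivity to innate defenses as well as poor attachment, but between the two fundable projects it would favor attachment. In either case, the comparison must be mutant against parent within each host, because SCID mice generally carry higher burdens.

The supposition thus yields no single SCID prediction, and a rule that sends the money to immune evasion upon rescue could fund the wrong project. Timing offers better separation, because an attachment defect may be visible before an effective adaptive response exists.

The group should fund attachment if attenuation persists in SCID mice, but treat rescue as undecided. In that event, they should first compare the three strains in a small normal-mouse cohort at about four days, sampling the inoculation site and surrounding skin. An early deficit corrected by complementation should send the money to attachment. Normal early colonization followed by later loss would make immune evasion the better bet, though still an unproven one.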